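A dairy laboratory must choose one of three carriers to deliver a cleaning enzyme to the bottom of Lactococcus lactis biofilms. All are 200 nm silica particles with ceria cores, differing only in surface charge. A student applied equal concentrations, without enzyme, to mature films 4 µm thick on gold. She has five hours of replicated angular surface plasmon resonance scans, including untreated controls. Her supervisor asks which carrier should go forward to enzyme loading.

How do these signals arise?

The plasmon senses the lowest 300–400 nm. Arriving particles raise its angle and make its dip shallower, while loosening lowers the angle.

Which readouts could misdirect her choice?

The angle can fall for about eight hours with or without penetration, and the faint waveguide feature may disappear.

How should she choose?

She should fit each dip's minimum reflectivity, subtract its injection value and the control's change, and advance the carrier with the strongest sustained, reproducible rise. Evidence is limited, so confocal imaging should first exclude mere restructuring.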